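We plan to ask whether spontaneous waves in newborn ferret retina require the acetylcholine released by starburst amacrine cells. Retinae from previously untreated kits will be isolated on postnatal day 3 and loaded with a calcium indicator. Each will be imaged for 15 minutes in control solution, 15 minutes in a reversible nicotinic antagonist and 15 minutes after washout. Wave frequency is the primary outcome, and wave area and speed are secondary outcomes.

The analysis will be a standard paired comparison within each retina.

Attribution becomes a problem when starburst cells are killed with an immunotoxin. In developing ferret retina, that treatment depletes horizontal cells as severely as its target, so it calls for cell counts through every layer. Here, receptors are blocked for minutes in previously untreated tissue. There is no conjugate for other cells to take up and no starburst death for other losses to follow. The same cells are present in all three recording periods.

1. We will correct each movie for drift and express fluorescence as the change from baseline divided by baseline, ΔF/F.
2. We will define a wave as a contiguous, propagating rise in signal. Detection thresholds will be fixed in advance and applied to all periods, with the analyst blind to condition.
3. We will analyze the last 10 minutes of each period, allowing time for solution exchange. Frequency will be the number of waves per minute in the imaged field.
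4. We will measure the area covered by each wave and the speed of its front, then take the median for each retina and period. A period without waves will contribute a frequency of zero and no value for area or speed.
5. We will average the two retinae when both come from one kit, making the animal the unit of replication.
6. We will compare baseline and antagonist frequencies with a two-sided Wilcoxon signed-rank test and report the paired difference with its 95% confidence interval. Area and speed will be summarized in the same way.
7. We will plot baseline, antagonist and washout values as connected points for each animal.

We will report a fall in frequency that reverses on washout as evidence that waves at this age depend on nicotinic transmission, for which starburst cells supply the acetylcholine.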